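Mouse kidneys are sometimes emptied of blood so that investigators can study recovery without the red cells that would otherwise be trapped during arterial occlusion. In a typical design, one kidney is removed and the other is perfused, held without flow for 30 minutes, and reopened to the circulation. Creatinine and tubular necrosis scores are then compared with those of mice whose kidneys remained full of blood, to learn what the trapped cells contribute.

The usual perfusate is cold saline, presumed harmless, but it may add injury that obscures any effect of removing blood. In rats, it can leave worse, more persistent damage than 30 minutes of warm, blood-filled ischemia, which is mild. Saline at 15 °C does about as much harm as at 4 °C. Use a preservation solution such as HTK instead, at 4 °C, where it works best. Rat findings differ among laboratories and may not transfer to mice, so first compare saline, HTK and no flush through day 5, matching ischemia time.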